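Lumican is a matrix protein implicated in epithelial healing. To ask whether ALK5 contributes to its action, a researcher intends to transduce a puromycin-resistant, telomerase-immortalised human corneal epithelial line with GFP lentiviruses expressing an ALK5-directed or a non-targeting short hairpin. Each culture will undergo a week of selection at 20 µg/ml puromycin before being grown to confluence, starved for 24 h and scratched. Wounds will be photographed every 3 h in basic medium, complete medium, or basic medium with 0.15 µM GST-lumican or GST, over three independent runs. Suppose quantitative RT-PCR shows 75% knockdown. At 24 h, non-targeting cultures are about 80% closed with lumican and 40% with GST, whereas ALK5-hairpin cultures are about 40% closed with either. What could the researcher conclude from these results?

Lumican adds about 40 percentage points of closure in non-targeting cultures and nothing after ALK5 knockdown. Transduction, hairpin expression or puromycin stress could mimic this only by abolishing the lumican response in one culture while sparing basal healing. Both cultures undergo the same treatment, the non-targeting cells respond well, and both close equally with GST, so general toxicity is a poor explanation. The complete-medium wells will also show whether knockdown cells can still accelerate.

The parental line is already puromycin resistant, so selection may not remove untransduced cells, even at 20 µg/ml. That would matter if it left a largely unmodified population, but 75% knockdown in the bulk culture implies that most cells carry an effective hairpin, which GFP can confirm. Any remaining untransduced cells would tend to preserve the lumican response, so they cannot explain its loss.

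A single hairpin could also silence an unintended gene. That gene would have to be needed for lumican-stimulated closure but dispensable for basal closure, which is possible but less likely than an effect of the confirmed knockdown. A second hairpin or a hairpin-resistant ALK5 rescue would strengthen the attribution.

The researcher could reasonably conclude that ALK5 contributes to lumican-stimulated wound closure in this line, and that normal ALK5 expression appears necessary for essentially all of the added closure at 24 h. Basal healing tolerates this degree of knockdown. The results do not establish whether lumican binds ALK5 directly or depends on its signalling indirectly.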